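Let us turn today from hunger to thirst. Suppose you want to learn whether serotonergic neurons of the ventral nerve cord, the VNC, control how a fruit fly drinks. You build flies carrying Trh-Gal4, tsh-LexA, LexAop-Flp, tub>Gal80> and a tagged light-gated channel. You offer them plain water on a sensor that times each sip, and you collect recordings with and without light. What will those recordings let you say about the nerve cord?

That depends on which cells the light excites. This cross removes most brain expression, but it can spare a few neurons in the lateral subesophageal cluster, SEL, and the posterior lateral protocerebral cluster, PLP. Judging by position, the SEL cells are sugar-responsive ones, so they could well influence ingestion. Write "VNC" on your graph and you may be giving the cord credit for the brain's work.

So first, and above all, look. Dissect several flies of the exact genotype you tested, stain for the tag and for serotonin, and count labeled SEL and PLP cells. Assume they are there until you have shown otherwise.

Second, run the full Trh driver and the brain-restricted tsh-Gal80 version beside your flip-out. Remember that those last two may share brain cells.

Third, test both sated and deprived animals. For sugar, that means about 24 hours of starvation, while for water you must work out a suitable deprivation. Trigger about two seconds of light on contact, because VNC serotonin slows walking. Titrate the intensity, and include unlit siblings and lit genetic controls.

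Fourth, treat sip length and the gaps between sips separately. If the data are roughly normal, divide the mean difference by the pooled standard deviation to get Cohen's d. If not, use Cliff's delta, P(test > control) − P(test < control).

Fifth, compare directions across genotypes and states. What if the brain driver shortens sips and the flip-out lengthens them? You still have not located the effect, because a handful of brain cells can oppose the larger population.

Finally, name every labeled group in your conclusion: VNC, SEL and PLP, if that is what you saw. A role for SEL in promoting feeding is only a hypothesis, even for sucrose, so test it with a selective driver. Credit the cord only when the effect survives verified removal of the brain expression.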